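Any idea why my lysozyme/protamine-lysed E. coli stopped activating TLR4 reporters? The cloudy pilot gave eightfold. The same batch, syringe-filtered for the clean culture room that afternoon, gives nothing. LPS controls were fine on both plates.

Your filter most likely removed the LPS along with the cloudiness. Protamine and lysozyme are both positively charged and bind LPS, clumping it with envelope fragments into aggregates too large for a 0.22 µm pore. Those can still stimulate cells in a crude lysate, but little gets into the filtrate. Adsorption to the membrane may add to the loss, particularly with nylon or a small volume. A less likely cause is that protamine continued to neutralise the LPS while the sample stood.

To check, run any remaining unfiltered lysate beside the filtrate at three or four tenfold dilutions. Also spin some at 15,000 g for ten minutes, and test the supernatant and the pellet resuspended to its starting volume. An active pellet with a weak supernatant means the LPS is in aggregates, while an active supernatant that goes quiet after filtering points to the membrane, so try low-binding PES. Spike the filtrate with a half-maximal dose of LPS too. If that is suppressed, or the stored crude lysate has gone quiet, reduce the protamine and use the lysate fresh.

For the real experiment, I'd skip filtration and make the whole lysate acceptable for the clean room another way. Heating at 70°C for 30 to 60 minutes should kill survivors while largely sparing LPS. Plate an aliquot to confirm, compare activity with unheated lysate, and agree the method with whoever runs the room. Vortex before every dilution because the clumps settle, dose by starting cell equivalents, and include a control containing just lysozyme and protamine.

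If filtration is compulsory, the simplest fallback is to drop both proteins and sonicate in PBS, which leaves much more filterable LPS. If the protamine treatment is what you're studying, try titrating in heparin before filtering to compete it off, with a heparin-only control. Recovery may be partial, so don't treat that filtrate as a measure of the lysate's total activity.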